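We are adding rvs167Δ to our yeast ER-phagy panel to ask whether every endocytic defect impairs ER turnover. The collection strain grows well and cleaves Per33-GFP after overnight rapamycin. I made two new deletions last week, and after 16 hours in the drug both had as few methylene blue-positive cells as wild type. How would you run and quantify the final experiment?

Use the standard endpoint. Trouble arises when a probably suppressed library strain hides how sick the true null is, as with end3Δ, whose remakes die overnight and call for acute depletion and an early readout. Your new deletions already survive the whole treatment, so that concern does not apply. Give them and wild type 200 ng/mL rapamycin for 16 hours, blot, and report free GFP over free plus fused GFP, relative to wild type. Normal cleavage is expected for rvs167Δ, and you can take it at face value.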